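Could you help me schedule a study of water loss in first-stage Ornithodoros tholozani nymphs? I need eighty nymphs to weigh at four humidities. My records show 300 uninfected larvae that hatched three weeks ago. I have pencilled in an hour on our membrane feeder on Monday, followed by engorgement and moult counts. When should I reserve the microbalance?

Reserve it once nymphs start appearing, and change Monday's meal to overnight immersion. These larvae feed poorly across membranes, so your schedule could leave you with almost nothing to weigh. They do, however, tolerate being submerged and will engorge there.

Yours already meet the age requirement of 14–32 days. Set them directly in heparinized bovine blood, five per 100 µL, at 35°C until morning. Follow with three phosphate-buffered saline washes, blot them dry, and separate fed individuals into ventilated tubes to moult. Begin with a small, timed batch, because the optimal exposure remains uncertain.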